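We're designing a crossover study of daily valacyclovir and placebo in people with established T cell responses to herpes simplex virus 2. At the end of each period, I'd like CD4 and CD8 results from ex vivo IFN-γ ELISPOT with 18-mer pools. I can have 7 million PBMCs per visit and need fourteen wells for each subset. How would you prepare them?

Separate once with M-450 anti-CD8 Dynabeads and use both fractions, since two depletions would need twice your allowance. In this system, CD8 cells with beads attached give roughly the counts of CD4-depleted PBMCs. Avoid capturing CD4 cells, which lose signal when bead-selected. A different bead or antigen would need a side-by-side check first.

Put each fraction in 1.4 ml and plate 100 µl per well. Either peptide dose used throughout would cost one subset spots, so give bound CD8 cells 3.3 µg/ml per peptide and give the unbound CD4 fraction 0.33 µg/ml in both periods.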